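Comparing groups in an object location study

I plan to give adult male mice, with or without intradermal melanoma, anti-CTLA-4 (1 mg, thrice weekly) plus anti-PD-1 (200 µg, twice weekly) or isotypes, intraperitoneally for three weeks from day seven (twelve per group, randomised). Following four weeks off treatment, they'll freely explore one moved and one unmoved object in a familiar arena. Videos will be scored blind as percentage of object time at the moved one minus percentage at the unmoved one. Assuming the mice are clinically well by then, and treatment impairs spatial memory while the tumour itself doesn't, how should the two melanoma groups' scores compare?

I first wonder whether reduced exploration could distort the score. Because it is a proportion, a 65:35 split gives +30 whether a mouse investigates for 40 seconds or 20. Exploration would have to collapse to a few seconds to make it unreliable, which is unlikely in clinically well mice.

Next I compare the timescales. Dosing totals 9 mg of anti-CTLA-4 and 1.2 mg of anti-PD-1. With half-lives of roughly a week, four weeks leaves around 6% of the final levels, so washout may be incomplete. But residual antibody would only mislead me by causing sickness, which the premise excludes.

Testing falls around day 56, whereas an aggressive melanoma such as B16-F10 can bring untreated mice to humane endpoints in roughly three to four weeks. Having well isotype controls therefore implies a slow-growing or immunologically contained tumour. That constrains the choice of line, but doesn't alter the comparison under the stated assumption.

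I expect the treated melanoma group to score lower than the isotype melanoma group. Isotype mice should favour the moved object, at very roughly +20 to +30 points, like tumour-free controls. Treated mice should sit nearer zero, exploring both objects more equally.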